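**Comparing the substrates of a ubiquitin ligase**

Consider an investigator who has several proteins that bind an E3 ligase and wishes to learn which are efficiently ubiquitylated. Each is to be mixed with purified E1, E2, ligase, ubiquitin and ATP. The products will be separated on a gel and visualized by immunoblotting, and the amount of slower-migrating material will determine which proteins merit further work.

A common approach uses His6-ubiquitin for easy detection and reads a faint ladder as a poor substrate. The flaw is that the reagent itself can produce the faintness. SCF-Fbxw5 modifies the kinesin MCAK weakly with His6-ubiquitin and much faster with untagged ubiquitin, using either UbcH5b or Cdc34. The reach of this effect to other substrates, ligases or cells is not established, but untagged ubiquitin should be the default for ranking or rejecting candidates.

For MCAK, combine 75 µM untagged ubiquitin, 0.2 µM substrate, 170 nM E1, 1 µM UbcH5b and 0.15 µM neddylated ligase. Incubate with ATP for 45 minutes at 30°C, and immunoblot for the substrate. For comparisons, add earlier samples and reactions lacking ligase.

The cause of the slowdown is unsettled. One untested proposal is that positive charge on MCAK repels the tag. Another possibility is that the His6 construct or preparation is less active in general. A second substrate, Eps8, appears unaffected after 90 minutes with UbcH5b, but this does not decide the matter, because a slow reaction may have caught up by then. Untagged ubiquitin is the remedy under either explanation.

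An investigator wishing to retain His6-ubiquitin should test both forms at equal concentrations on each weak substrate and one strong substrate. The E2 must be the same, time points must be matched and precede each plateau, and no-ligase controls are required. Selective slowing means repeating the comparison with untagged ubiquitin. General slowing means switching or validating fresh stock. An absence of slowing clears the stock for those reactions. None of these outcomes demonstrates a role for charge.

The tagged form remains suitable for obtaining a clear ligase-dependent positive, and for endpoint assays in which the same stock already matches untagged ubiquitin on that substrate under identical conditions. For deciding which candidates are best and which to abandon, use untagged ubiquitin.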